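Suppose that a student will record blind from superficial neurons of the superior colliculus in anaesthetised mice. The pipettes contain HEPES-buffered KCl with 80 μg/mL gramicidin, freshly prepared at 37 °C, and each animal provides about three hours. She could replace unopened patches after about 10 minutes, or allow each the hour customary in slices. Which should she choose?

Both policies draw on a fixed budget of time, so patience with one attempt is paid for with others. Such patience is worthwhile only if late successes are reasonably common. When nearly all successes are early, stopping and restarting produces more of them.

The closest guide is superficial mouse cortex. There, for reasons not established, this mixture gives usable access within about 10 minutes, and patches still above 100 MΩ reportedly remain unusable. If collicular neurons behave alike, the hour would cost her 50 unnecessary minutes per failure, and three failures would end the day. Other cell types may be slower, however, and the cortical rule itself rests on experience in one laboratory.

She should choose the short wait provisionally. From each gigaseal she should plot series resistance at least once a minute, recording when it plateaus below 100 MΩ and otherwise changing pipettes at 10 minutes. Widespread failure calls first for a new batch of solution. Successes bunched near the deadline call for following a few slow patches further. She should lengthen the limit only if those deliver usable recordings.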